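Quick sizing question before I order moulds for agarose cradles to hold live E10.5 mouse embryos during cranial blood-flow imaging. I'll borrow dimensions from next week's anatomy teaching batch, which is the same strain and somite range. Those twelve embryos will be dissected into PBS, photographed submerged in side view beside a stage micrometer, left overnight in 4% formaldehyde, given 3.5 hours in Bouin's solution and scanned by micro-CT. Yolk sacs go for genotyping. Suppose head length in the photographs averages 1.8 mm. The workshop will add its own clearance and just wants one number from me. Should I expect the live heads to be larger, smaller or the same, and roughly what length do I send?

Formaldehyde and Bouin's make us think of shrinkage, so we should check where our number leaves the workflow. The embryos come out of the uterus, go into PBS and are photographed. Only afterwards do they spend the night in fixative and move on to Bouin's and the scanner. Those steps could certainly reduce the micro-CT dimensions, but they cannot affect a photograph already taken.

That leaves us with whatever happens between dissection and the camera. PBS is close to isotonic, so an ordinary wait in the dish shouldn't appreciably swell or shrink the tissue. The heartbeat may slow as the embryos cool, and vessels may empty a little, but head length is set mainly by the tissue and fluid-filled brain vesicles. Because the embryos are submerged, we also avoid drying and flattening by surface tension.

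On the optical side, the micrometer is beside the specimen, giving us a scale at the same magnification, and a side view shows the length we want. A slight tilt costs very little, since even ten degrees shortens the projection by only about 1.5%, or under 0.03 mm. The yolk sacs go off for genotyping, but they contribute nothing to the length of the head itself.

Finally, we carry the average over to different embryos. Heads grow quickly at E10.5, so a stage mismatch would matter, but we have matched both strain and somite range. Twelve embryos should give a reasonable mean for a mould, and modest individual variation is what compliant agarose and the workshop's clearance will accommodate. Adding our own margin would count that allowance twice.

We can confidently expect the live heads to be essentially the same size as those in the photographs. Send the workshop 1.8 mm.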